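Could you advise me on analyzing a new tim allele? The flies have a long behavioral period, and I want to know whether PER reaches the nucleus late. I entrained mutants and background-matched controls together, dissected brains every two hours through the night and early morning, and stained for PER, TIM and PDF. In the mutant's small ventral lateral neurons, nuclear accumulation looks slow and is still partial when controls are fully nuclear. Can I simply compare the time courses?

Yes, compare them directly. Sluggish entry can mislead in cultured S2 cells, where some sublines appear to have too little importin α1 and need testing with added importin. Your measurements come from the pacemaker neurons themselves, so that culture bottleneck does not apply.

Code the images, identify the neurons by PDF, and score PER and TIM as cytoplasmic, uniform or nuclear. Compare onset and extent between genotypes, treating each brain as a replicate. If the shift holds across independent collections, report that the allele delays nuclear accumulation in these neurons.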